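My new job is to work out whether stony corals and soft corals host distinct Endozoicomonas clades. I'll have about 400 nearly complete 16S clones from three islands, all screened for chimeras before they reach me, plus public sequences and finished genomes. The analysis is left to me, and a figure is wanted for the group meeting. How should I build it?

Spliced PCR products come to mind first, but the screening addresses those. Less obviously, each tip will stand for one copy of a repeated gene, and I want tips to stand for organisms. Dissimilar copies within a genome can land far apart on a tree, all of them perfectly genuine. I could therefore overcount symbionts, and chance differences in the copies cloned from each coral group could create or conceal specificity.

Since Endozoicomonas can carry divergent 16S paralogs, sorting comes first. I'll find diagnostic blocks by comparing copies within the finished genomes, then label every clone and public sequence, leaving out doubtful ones. Each type gets its own analysis, starting with the dominant one. I should allow for roughly a third belonging elsewhere.

One tree still won't do, as methods can clash over some two-thirds of splits. I'll run likelihood and parsimony with 1,000 bootstraps each, plus a Bayesian analysis checked for convergence. The figure will be their strict consensus, with host labels only on surviving clades.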